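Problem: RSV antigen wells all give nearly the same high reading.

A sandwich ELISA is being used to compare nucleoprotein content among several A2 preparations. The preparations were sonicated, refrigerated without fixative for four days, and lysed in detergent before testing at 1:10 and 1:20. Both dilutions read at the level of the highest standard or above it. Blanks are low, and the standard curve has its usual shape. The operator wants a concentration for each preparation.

The likely cause is ordinary assay saturation. Excess antigen puts the readings on the upper plateau, where different concentrations look alike.

Sonication and days of refrigeration are a concern when an assay needs prefusion F, which refolds irreversibly on unfixed A2 particles and is almost gone within three days. This assay detects nucleoprotein, so the shape of F has no bearing on it. There is no need to reharvest or fix the samples.

Prepare a wider dilution series in assay buffer, such as fivefold steps starting at 1:50. Run it in duplicate with blanks and standards, keeping the normal development time. Subtract the blank, fit the standard curve, and use only wells within its working range. Multiply each interpolated concentration by its dilution factor.

Check that neighboring dilutions give similar corrected values, then average them and report the nucleoprotein concentration. If the wells remain saturated, dilute further. If corrected values disagree, check pipetting and look for interference from the lysis buffer.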